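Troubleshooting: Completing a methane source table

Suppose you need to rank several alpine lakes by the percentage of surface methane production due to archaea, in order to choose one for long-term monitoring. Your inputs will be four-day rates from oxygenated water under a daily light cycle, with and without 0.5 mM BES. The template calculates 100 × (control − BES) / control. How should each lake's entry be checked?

**If the percentage is negative,** do not assume that bottles were swapped. BES increases net production in roughly a third of such incubations, even when methanogen transcripts are undetectable at the end. There is no confirmed explanation. Enter "not estimable by subtraction", and never round the value up to zero.

**If it is near zero,** do not dismiss methanogens yet. Stimulation could have made up for the methane lost through inhibition.

**If it is positive,** obtain molecular support before assigning it to archaea.

**To get that evidence,** measure mcrA and methanogen 16S rRNA genes and transcripts when the incubation begins and when it ends, since expression may not last. Expressed markers plus a decline under BES support a methanogen contribution. Production with consistently absent markers points to another source. Marker abundance cannot replace a missing rate.

**Before ranking,** repeat the triplicate time courses on several dates, because a lake's response changes. Compare only entries for which gas and marker results agree, and leave the others unranked instead of placing them last.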